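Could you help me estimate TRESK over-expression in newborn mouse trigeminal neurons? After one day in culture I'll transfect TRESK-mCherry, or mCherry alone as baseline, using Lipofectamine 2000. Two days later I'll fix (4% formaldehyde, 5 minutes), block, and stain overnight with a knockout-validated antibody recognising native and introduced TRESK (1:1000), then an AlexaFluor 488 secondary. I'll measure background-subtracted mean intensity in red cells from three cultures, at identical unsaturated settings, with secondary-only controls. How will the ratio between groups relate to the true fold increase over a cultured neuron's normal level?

The ratio should be a reasonable, approximate estimate of the fold increase in total TRESK protein in transfected neurons over their normal level in culture. If it errs, it is more likely to be somewhat low.

The antibody detects both native and introduced channel, so the numerator represents native plus introduced TRESK and the denominator represents native TRESK alone. With identical staining and unsaturated imaging, fluorescence should scale roughly with the amount of accessible epitope. A ratio of four would therefore mean about four times the normal total, with the construct adding about three times the native amount.

The baseline does assume that lipofection and mCherry leave native TRESK largely unchanged. To distort a several-fold result, they would have to shift the native protein substantially, for instance halving or doubling it within two days. There is no particular reason to expect that in healthy neurons, since mCherry has no known role in regulating this channel. Both groups also receive the same reagent and express the fluorophore, so mCherry alone is the appropriate control. The non-red neurons on those coverslips already give you a comparison with untransfected cells at no extra cost.

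The slight tendency to read low comes from the native signal being the dimmer one. Secondary-only controls account for autofluorescence and secondary binding, but any residual nonspecific primary binding adds to both groups and pulls the ratio towards one. With a knockout-validated antibody, this should be modest as long as native staining is clearly above background.

Calculate the ratio within each culture, then report the mean and spread of those three values. Expect wide variation between individual cells because plasmid uptake varies. The resulting figure describes the average TRESK content of a transfected neuron, including both intracellular and surface channels.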